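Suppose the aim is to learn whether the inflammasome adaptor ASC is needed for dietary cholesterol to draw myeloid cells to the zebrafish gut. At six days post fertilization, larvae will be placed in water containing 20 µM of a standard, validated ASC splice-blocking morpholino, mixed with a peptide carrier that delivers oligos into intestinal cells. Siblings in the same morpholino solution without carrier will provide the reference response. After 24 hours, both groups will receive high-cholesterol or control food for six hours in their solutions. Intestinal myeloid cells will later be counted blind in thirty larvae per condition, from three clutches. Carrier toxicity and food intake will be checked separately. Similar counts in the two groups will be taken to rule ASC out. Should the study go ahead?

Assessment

The comparison depends on how little morpholino enters the gut lining without carrier. Morpholinos cross membranes poorly, but six-day larvae swallow their medium, and their intestine contains enterocytes specialized for taking up macromolecules by endocytosis. We would be bathing those cells in 20 µM oligo for thirty hours, when an injected embryo needs only a few micromolar internally. Most of what they take up should stay in vesicles, but morpholinos resist degradation, so even slow escape accumulates. The reference larvae could therefore lose ASC in the very tissue we are testing. If both groups fell below the level needed to respond, their counts would match precisely because ASC matters.

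Would the control food expose that? Partly, since we would see a weak or absent cholesterol response in both groups. But without larvae free of ASC morpholino, we could not distinguish shared knockdown from a diet that worked poorly, and a shared partial reduction would look like a normal response.

Matching counts could also arise from too little knockdown. Blocking splicing leaves existing protein in place, and validation elsewhere does not establish depletion in this gut within a day. Because ASC polymerizes and activates an enzyme, a modest remainder might still support recruitment.

The other worries are smaller. Carrier toxicity and feeding are being checked, and thirty larvae per condition should resolve a difference of about three quarters of a standard deviation, provided the clutches behave similarly. That is adequate for detecting the loss of a robust response.

We should not run it as written, because there is a substantial risk of wrongly dismissing ASC. Uptake without carrier is likely, although we are less sure how much knockdown it would cause. We should make the reference a control morpholino with carrier, on both diets, and measure ASC splicing and protein in dissected guts from every group, including the carrier-free one. Similar responses would then count against ASC only if depletion were clearly demonstrated.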